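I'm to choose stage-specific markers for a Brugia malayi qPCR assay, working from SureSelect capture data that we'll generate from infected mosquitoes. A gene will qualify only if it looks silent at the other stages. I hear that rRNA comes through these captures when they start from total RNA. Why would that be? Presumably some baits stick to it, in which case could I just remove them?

The rRNA does come through, but the reason is unknown, and screening baits against it isn't an established fix. Poly(A) selection before capture nearly abolishes it. Without selection I'd need about two to six times the reads, and a weakly expressed gene could pass for silent.

I'll budget for selection and, as labs report differing results, compare both preps at low depth on my sample with the fewest worms, mapping to both genomes with multimappers kept. Affordable coverage of weak genes would let me keep total RNA. Failing that, if selection does better, I'll choose markers from selected libraries.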